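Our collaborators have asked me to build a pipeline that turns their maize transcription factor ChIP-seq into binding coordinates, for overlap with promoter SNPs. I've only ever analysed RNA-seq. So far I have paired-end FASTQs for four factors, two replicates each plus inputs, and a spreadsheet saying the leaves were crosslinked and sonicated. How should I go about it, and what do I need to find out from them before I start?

I'd align the reads, call reproducible peaks and refine the summits with motifs. First ask how the libraries were made, because ligation, tagmentation and ChIP-exo need different handling for precise positions. On-bead tagmentation can put both strands' read starts on both sides of a site, so for those libraries use fragment-coverage summits, as below, and avoid callers that pair strand peaks. Also ask for the maize genotype, the SNPs' assembly, the antibodies or tags, any untagged controls, and whether replicates are biological.

1. Run FastQC and trim adapters with fastp.
2. Align with Bowtie2 (--very-sensitive -X 1000) to the SNPs' assembly, probably B73 v5, including organelles.
3. Keep properly paired nuclear reads with MAPQ of at least 20, and remove duplicates. Expect substantial losses because maize is so repetitive.
4. Call peaks against input with MACS3 (-f BAMPE --call-summits), setting -g to the mappable maize genome size. For ChIP-exo, use ChExMix instead.
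5. Call each replicate at p < 0.01 and retain peaks passing IDR at 0.05. Exclude regions with extreme input coverage.
6. Run MEME-ChIP on 100 bp around the summits. A centrally enriched motif is good evidence of success.
7. Intersect peaks and motifs with SNPs using bedtools, comparing against matched promoters to test enrichment.

The nf-core/chipseq pipeline automates much of the early work. Summits are uncertain by tens of bases, so estimate your error from summit-to-motif distances and replicate agreement, and prioritise SNPs that alter a motif. For non-B73 material, watch for reference mapping bias, and remember that VCF is 1-based while BED is 0-based.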